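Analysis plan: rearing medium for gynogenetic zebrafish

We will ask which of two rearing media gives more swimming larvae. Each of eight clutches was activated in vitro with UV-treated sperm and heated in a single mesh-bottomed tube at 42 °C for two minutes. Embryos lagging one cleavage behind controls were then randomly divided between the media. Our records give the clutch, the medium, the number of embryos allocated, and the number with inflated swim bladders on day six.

The standard analysis compares larval health directly, which can mislead if groups were heated at different stages. Tolerance peaks briefly between pronuclear fusion and first prophase, so equally well-doubled groups can differ in health through timing alone. Here, each clutch received one shared shock before randomization, so the stage heated cannot systematically favor either medium. We will therefore use the direct comparison. For each clutch and medium, we will divide larvae with inflated swim bladders by embryos allocated, then report the mean within-clutch difference with its 95% confidence interval.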